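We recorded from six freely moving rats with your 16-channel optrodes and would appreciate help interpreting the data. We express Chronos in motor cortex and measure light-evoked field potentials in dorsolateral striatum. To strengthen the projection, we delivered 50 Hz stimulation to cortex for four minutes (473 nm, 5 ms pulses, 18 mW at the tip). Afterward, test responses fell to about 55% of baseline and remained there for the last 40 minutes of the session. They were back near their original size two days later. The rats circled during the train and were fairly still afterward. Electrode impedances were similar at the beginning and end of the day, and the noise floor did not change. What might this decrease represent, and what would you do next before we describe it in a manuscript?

The first thing to exclude is a seizure, possibly with spreading depolarization, followed by postictal depression. Four minutes at 50 Hz and 18 mW is very strong cortical drive. Circling could simply reflect motor activation, but the subsequent stillness is suspicious, though not diagnostic. Real LTD is also plausible, since minutes of continuous high-frequency stimulation can depress corticostriatal responses. So is reduced cortical excitability, with heating a potential contributor at 4.5 mW average power. Recovery argues against major damage, and stable impedance and noise argue against electrode failure.

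Start with the raw recordings during and after the train. Look for afterdischarges, suppressed spontaneous activity and, if your filtering permits, a large slow shift. Review any video for clonus. A smaller fiber volley, if resolvable, would suggest reduced recruitment.

Next, record cortex and striatum together with video, using 1 to 2 second trains 20 to 30 seconds apart, at the lowest reliable power (try 3 to 5 mW). This is also a more sensible starting point for potentiation, but effects vary between awake preparations, so check whether it strengthens your projection at all. Stop if afterdischarges appear. Include test-pulse-only sessions, collect input-output curves, and compare matched behavioral states, since stillness itself changes field potentials.

LTD becomes credible if striatal depression persists with normal cortical responses and no seizures, particularly if local CB1 or NMDA receptor blockade prevents it. For now, call it "a sustained reduction in evoked field potential amplitude that recovered within two days," and report the behavior.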